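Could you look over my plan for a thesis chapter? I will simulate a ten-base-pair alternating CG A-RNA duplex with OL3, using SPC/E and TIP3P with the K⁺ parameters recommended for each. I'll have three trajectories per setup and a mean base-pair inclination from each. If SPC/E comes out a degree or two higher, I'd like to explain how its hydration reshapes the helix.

Expect that gap, but much of it comes from the K⁺ parameters, which your plan changes along with the water. Add SPC/E with TIP3P's ions and TIP3P with SPC/E's ions, keeping box size and ion numbers identical across all four setups. Within each water, subtract the inclination with TIP3P's ions from that with SPC/E's ions. Average those two differences to get the ion effect, then subtract it from your original gap. Base your hydration argument only on that remainder.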